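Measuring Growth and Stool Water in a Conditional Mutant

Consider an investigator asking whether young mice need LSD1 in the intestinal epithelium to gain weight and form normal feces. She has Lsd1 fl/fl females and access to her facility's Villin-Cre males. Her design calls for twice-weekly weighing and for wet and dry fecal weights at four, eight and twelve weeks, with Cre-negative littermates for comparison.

Her answer may depend on the driver. The constitutive Robine line leaves some 10-40% of the epithelium LSD1-positive, which probably explains why such mice appear healthy. Full deletion by JAX 021504 impairs growth and produces diarrhea. She should therefore obtain that stock and, before raising a cohort, immunostain small-intestinal and colonic Swiss rolls from several knockouts. The fraction of crypts retaining LSD1 must approach zero in each segment while the stroma stays positive. Laboratories do not all get the same outcome, so every colony needs this check.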